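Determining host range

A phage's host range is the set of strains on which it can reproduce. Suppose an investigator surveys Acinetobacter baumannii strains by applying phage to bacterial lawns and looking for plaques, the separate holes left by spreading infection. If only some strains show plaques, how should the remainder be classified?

They require a liquid test, because plaques reveal only some A. baumannii hosts. Shake each strain in triplicate broth cultures with 10^4 plaque-forming units/ml for three days at 37°C, diluting 1:100 daily. Include phage-only, bacteria-only and known-host controls. Then count cell-free samples on a strain that shows plaques. Titres far exceeding both the phage-only control and one unit/ml establish replication, though not growth suppression, provided bacteria alone yield none. Many strains lose the phage. If the known host amplifies it, classify these as "no infection detected".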